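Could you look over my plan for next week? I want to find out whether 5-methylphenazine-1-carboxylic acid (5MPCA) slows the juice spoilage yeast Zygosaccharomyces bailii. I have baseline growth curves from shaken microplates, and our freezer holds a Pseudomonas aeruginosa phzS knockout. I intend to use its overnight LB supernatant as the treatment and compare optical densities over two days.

That knockout may supply hardly any 5MPCA, making a susceptible yeast look resistant. Instead, express phzA-G, phzM and phzS frameshifted at nucleotide 998 in E. coli K-12. Grow it overnight in shaken LB at 30 °C under plasmid selection, then collect sterile filtrate. Labs report mixed outcomes, so verify production by LC-MS.

Add 5 mM dithiothreitol immediately before dosing, matching reductant and antibiotic in an empty-vector control. Reduction strengthens antibacterial activity, but its benefit and the effective dose remain unestablished for fungi. Run aerated dilutions with and without it, and test both additives alone.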